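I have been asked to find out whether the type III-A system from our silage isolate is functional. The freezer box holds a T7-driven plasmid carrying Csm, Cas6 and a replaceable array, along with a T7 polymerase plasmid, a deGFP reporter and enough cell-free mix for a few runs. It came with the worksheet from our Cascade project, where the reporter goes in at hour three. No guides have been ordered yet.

The worksheet's timing is the main thing I must change. Making the effector first improves Cascade repression, but it can leave an active Csm complex with no visible effect, for reasons nobody has established. With so little mix, I will put every plasmid in at the start.

Next come the guides. I want several that are complementary to the early part of the deGFP transcript, because a late site might give me a false negative. I will avoid target flanks that pair with the crRNA's repeat-derived tag, since these anti-tags prevent Cas10 activation. The evidence on guide choice is thin, which is another reason to order several. I also need a nontargeting guide and a template-strand guide.

At time zero, each 12 µL reaction gets mix, 1 nM Csm plasmid, 0.5 nM reporter, 0.2 nM polymerase plasmid and 0.5 mM IPTG. I will split it into two 5 µL wells, begin reading at once and continue for 16 hours at 29°C. Mix alone will be my blank.

From the endpoints I will calculate (targeting − blank)/(nontargeting − blank), then compare conditions across three independent experiments with Welch's t-test. The template-strand guide should stay near one if the effect depends on recognizing RNA.

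If nothing represses, I will record the result as inconclusive and try other early sites. I could also express a mature crRNA to bypass Cas6, though that has no proven advantage. The timing advice may not hold for every type III system, but I would return to the worksheet's schedule only after running a working guide both ways, each against its own nontargeting control.

If I do see repression, I can report activity in extract. That will not tell me whether RNA cleavage or Cas10 DNA cleavage is responsible, or whether the system works in the isolate itself.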